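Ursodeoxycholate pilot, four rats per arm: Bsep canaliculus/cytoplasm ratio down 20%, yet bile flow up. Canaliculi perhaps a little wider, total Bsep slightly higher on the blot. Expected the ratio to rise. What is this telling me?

My best bet is that the ratio is misleading you and canalicular Bsep hasn't fallen. Ursodeoxycholate is choleretic, and a wider canaliculus spreads the same protein over more pixels or puts dark lumen inside your region. Extra Bsep in the cytoplasm would also raise the denominator. Either can lower the ratio without any retrieval from the membrane.

Next comes chance, since 20% with four rats per arm could be ordinary variation. Plot one value per animal and see whether a single rat drives it. Real internalization is third. Higher flow doesn't exclude it, because ursodeoxycholate adds to the bile acid load and stimulates bicarbonate secretion.

The quickest test uses your existing images, provided the settings matched. Look at the numerator and denominator separately, then draw line profiles across about 30 canaliculi per rat, selected blind and ideally on ZO-1. Measure the width and background-subtracted area under each profile. A lower, broader profile with preserved area suggests dilation if the junctions have moved apart too. Preserved area with brighter cytoplasm suggests a larger intracellular pool. Reduced area with more intracellular puncta, even among canaliculi of similar width, supports retrieval.

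Where thin confocal sections show two equally bright ZO-1 peaks, recalculate the ratio as Bsep in 0.5 µm windows on those peaks divided by the next 0.5 µm outward. Leave out the center, where dimness can mean either open lumen or lost transporter. If the drop disappears, widening probably caused it.

If you saved bile, measure total bile acids and multiply by flow. Higher output would show that export is keeping up with a greater load, while extra flow without extra output points toward bicarbonate or other bile acid independent secretion.

For the next round, I'd costain ZO-1 and use that junction ratio alongside integrated Bsep per canalicular length, sample periportal and pericentral zones separately, and standardize fasting and time since the last dose. Size the groups from the pilot's scatter, with eight or so per arm as a starting guess. If the images remain ambiguous, blot canalicular membrane fractions against homogenate, with an enrichment marker to check recovery.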